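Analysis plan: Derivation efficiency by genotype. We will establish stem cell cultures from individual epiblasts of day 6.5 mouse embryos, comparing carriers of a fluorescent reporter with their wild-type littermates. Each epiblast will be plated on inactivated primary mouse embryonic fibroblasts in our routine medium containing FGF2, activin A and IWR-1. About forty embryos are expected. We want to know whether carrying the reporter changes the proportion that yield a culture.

A hasty estimate could blame the embryos for failures caused by their feeder layer. That danger is real when chicken blastoderm is grown in FGF2 with WNT inhibitors: most cells differentiate on primary mouse fibroblasts, and the STO line should be used instead. Our embryos, however, are mouse embryos. Primary fibroblasts are an established support for mouse epiblast stem cells, so we will retain them, keep our normal FGF2 dose, and analyze the proportions conventionally.

1. The embryo will be the unit of analysis. Several colonies from one epiblast will count as a single success, because they are not independent attempts.
2. Littermates will share feeder and medium lots. Well positions will be randomized, and the scorer will work in brightfield without knowing genotypes.
3. Success will mean flat, compact colonies that persist to passage five and stain for OCT4 and SOX2. Representative cultures will also be tested for differentiation into all three germ layers.
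4. Every plated epiblast will enter the denominator, including those that fail to attach or that differentiate. Contaminated wells will be listed, and a secondary calculation will exclude them.
5. For each genotype, efficiency will equal successful embryos divided by plated embryos, reported with a 95% Wilson interval.
6. We will report the difference between genotypes with its confidence interval and apply Fisher's exact test. An analysis stratified by litter will check whether differences among litters explain the result.
7. Wild-type efficiency will be checked against our laboratory's records. A fall in both genotypes will prompt the ordinary review of dissection, reagents and feeder quality.

With about twenty embryos per genotype, only a large effect is likely to be detected. We will therefore interpret a nonsignificant result through its interval and will not claim equivalence. No embryos need to be diverted to testing another feeder type.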